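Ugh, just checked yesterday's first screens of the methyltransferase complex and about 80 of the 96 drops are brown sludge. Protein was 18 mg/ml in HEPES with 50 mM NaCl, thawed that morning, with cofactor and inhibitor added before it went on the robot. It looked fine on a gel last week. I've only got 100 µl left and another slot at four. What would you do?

I'd halve the protein to about 9 mg/ml, but only use the four o'clock slot once you know the complex is soluble. Too much protein is the likeliest cause. Next come the inhibitor, its solvent or an acidic cofactor stock knocking it out of solution, then the low salt, then freeze-thaw damage. Last week's gel won't tell you about aggregation.

You can separate these in about an hour with roughly 15 µl.

- Spin the stock cold at top speed for 10 minutes and measure the concentration, using Bradford if the cofactor is already in it. A pellet and a substantial loss mean the stock itself is aggregating.
- Spot the cofactor stock on pH paper and neutralize an aliquot just before use if needed. SAM is often supplied in acid and can overwhelm dilute HEPES.
- If the remaining protein is ligand-free, make 3 µl samples at 9 mg/ml with buffer alone, solvent, cofactor, and both ligands. Repeat the last with 200 mM NaCl, and include ligands without protein. See which turn cloudy in 20 minutes.
- Set the clear samples by hand against three or four conditions that gave sludge. You want clear drops or light precipitate.

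If salt helps, keep it. If the inhibitor or solvent is responsible, add the inhibitor after diluting the protein, at about twofold molar excess and no more than 2% DMSO. If it still precipitates heavily even without protein, test a stock made with a surfactant such as Cremophor EL before cutting the dose further, since that may keep it dissolved in the drop.

For the run, dilute 20 µl of stock to 40 µl, incubate with ligands for 30 minutes on ice, and spin again just before loading. That covers one screen at 150 to 200 nl of protein per drop on most robots. Repeat yesterday's screen, aiming for roughly half the drops clear, and go to 5 mg/ml if the test drops still crash.

If even the protein alone keeps clouding, give up the slot and sort out the buffer. Keep yesterday's plate either way, since the 16 surviving drops could still produce something.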